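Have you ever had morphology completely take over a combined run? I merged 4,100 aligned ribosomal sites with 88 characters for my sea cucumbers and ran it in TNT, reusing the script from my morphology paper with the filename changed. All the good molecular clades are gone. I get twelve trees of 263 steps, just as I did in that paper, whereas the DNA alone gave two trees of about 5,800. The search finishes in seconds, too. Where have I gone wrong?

Your morphology hasn't taken over, because the DNA isn't being counted at all. A combined tree can't be shorter than the two separate minima added together, about 6,060 steps here. Getting the same twelve trees at 263 means you've repeated the morphology analysis.

My best bet is that the old script switches the sequences off. Look for a ccode command containing a closing square bracket, which deactivates characters, or a block selection that leaves only the original 88 active. Remove it, and check for zero weights too. The next possibility is that the script still reads the old matrix, through a second proc command or because you changed only the output name. Otherwise, the merged file itself may be wrong, with only the morphology exported, or two separate xread statements so that the second replaces the first.

To tell these apart, open the merged file in a fresh TNT session without the script. It should report 4,188 characters. If it says 88, rebuild it as a single xread with the full character count, blocks headed `&[dna]` and `&[num]`, and identical taxon names in both. If it says 4,188, enter `hold 10000; xmult; length;` and look at the score. Anything above roughly 6,060 means the file is fine and the script is responsible. Running the script and then typing `ccode;` will show how many characters it loaded and which are active. If the culprit isn't obvious, write a short new script from the commands that just worked.

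Before the real run, check any ordering or weighting you copy across. TNT numbers characters from zero, so if the DNA comes first, your morphology is now 4100 to 4187 and the old numbers will land on nucleotides. Use the same gap treatment as in the DNA analysis, too. With the sequences counted, I'd expect most of your well-supported molecular clades to return.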